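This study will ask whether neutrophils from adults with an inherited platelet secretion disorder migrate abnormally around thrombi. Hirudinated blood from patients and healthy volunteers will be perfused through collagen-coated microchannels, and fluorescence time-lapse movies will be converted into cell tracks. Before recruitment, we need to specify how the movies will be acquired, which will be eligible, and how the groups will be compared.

**Acquisition.** All tracking will take place during uninterrupted whole-blood perfusion at 100 s⁻¹. Washing out blood at 200 s⁻¹ or stopping flow for clearer images slows healthy neutrophils and eliminates their upstream bias, which would make even our controls appear impaired. Channels will receive fibrillar type I collagen at 0.2 mg/mL for 90 minutes at 37 °C. Blood will contain 525 ATU/mL hirudin and the dyes.

**Eligibility.** Frames acquired after a pump stoppage or entry of buffer will be excluded, however good their quality. Both groups will be analyzed over the same interval from the start of perfusion.

**Outcomes.** We will calculate speed, angle to the flow and distance to the nearest thrombus. Distances will be compared with those of random tracks matched for length and speed. Healthy cells should favor upstream movement. Clear proximity to thrombi is expected in most healthy donors, though not all, so its absence alone will not disqualify a control.

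**Comparison.** We will summarize each outcome per donor and compare patients with controls using only tracks acquired while blood was flowing.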